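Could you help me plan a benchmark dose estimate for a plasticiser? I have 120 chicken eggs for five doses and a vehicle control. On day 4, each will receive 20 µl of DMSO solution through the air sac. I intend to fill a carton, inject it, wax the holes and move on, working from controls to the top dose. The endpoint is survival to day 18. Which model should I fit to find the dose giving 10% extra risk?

A binomial log-logistic model with background mortality is a reasonable start, but change the handling first. In a carton, injected eggs stand blunt end up, and even a few minutes like that reportedly increases deaths. The young embryo floats beneath the air sac, where it probably meets concentrated DMSO. If some cartons take longer, your model could attribute those losses to the plasticiser.

1. Randomise viable eggs and interleave the doses.
2. Have solutions, labels and molten paraffin ready.
3. Inject one egg without piercing the inner membrane, seal it and lay it on its side within seconds. Only then touch another.
4. Incubate horizontally in random positions.

The warning comes from bench experience and its size is unconfirmed, so pilot vehicle-injected against uninjected eggs. If vehicle losses far exceed one in ten, examine time upright and membrane damage, then reduce the volume.

With mortality P fitted, solve [P(d) − P(0)]/[1 − P(0)] = 0.10 for dose d and report its lower confidence limit. If the curve is flat, measure tissue concentrations before declaring no effect.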